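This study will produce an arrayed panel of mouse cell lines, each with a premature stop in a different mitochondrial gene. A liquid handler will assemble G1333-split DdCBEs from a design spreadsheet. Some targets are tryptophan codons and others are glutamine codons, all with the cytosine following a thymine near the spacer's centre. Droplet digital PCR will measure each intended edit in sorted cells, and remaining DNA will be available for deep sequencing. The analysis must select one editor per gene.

Assign G1333-C, separately for every target, to the TALE recognizing the strand opposite the cytosine, and assign G1333-N to its partner. One layout for the whole plate would put some editors in the unfavourable orientation, and their sites would be misclassified as difficult.

Outside ND6, tryptophan targets have heavy-strand cytosines and will receive G1333-C on the light-strand TALE. Glutamine targets have light-strand cytosines and will receive it on the heavy-strand TALE. Both assignments reverse for ND6.

Each design will be compared with its reciprocal at one week, since the rule has had little testing across cell lines. Four TALE pairings will then be ranked in the better orientation.

Digital PCR at the target cannot reveal edits elsewhere, so candidates will also undergo whole mitochondrial genome sequencing. We will penalize off-target sites above 5% heteroplasmy and calculate mean non-target C-to-T frequency divided by the untreated mean. Editors with high ratios will have their expression reduced by a 3′ hammerhead ribozyme, T2A linkage or both. Final selection will require a ratio near one and adequate on-target editing on retesting.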